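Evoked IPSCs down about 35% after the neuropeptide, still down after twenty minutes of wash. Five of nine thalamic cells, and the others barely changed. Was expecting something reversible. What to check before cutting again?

My best bet is a real effect that outlasts the wash. Peptides can clear slowly from slices, and some trigger lasting depression of release. Rundown or rising access resistance is the main alternative, so check your existing traces first.

Plot IPSC amplitude, series resistance and holding current against time for all nine cells. A flat baseline followed by a drop timed to peptide arrival supports a real effect. An already sloping baseline suggests rundown, while a series resistance change above about 20% is grounds for exclusion. Then compare paired-pulse ratio, if you have it, and the coefficient of variation. Increases suggest reduced release, though losing stimulated fibers also raises the latter. See whether responders group by nucleus or stimulation site, suggesting different inputs, or by day or aliquot, suggesting something technical.

Next time, take a ten-minute baseline, use one application per slice, and interleave equally long vehicle runs. Apply an antagonist before the peptide in some cells and during washout in others. Reversal during washout means continued receptor activation, while prevention without reversal points to lasting plasticity. If vehicle runs decline too, use fresh ATP and GTP in the internal and stimulate every 20 seconds.

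Without an antagonist, try a shorter, lower dose and wash for 40 minutes. Report all nine cells together.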